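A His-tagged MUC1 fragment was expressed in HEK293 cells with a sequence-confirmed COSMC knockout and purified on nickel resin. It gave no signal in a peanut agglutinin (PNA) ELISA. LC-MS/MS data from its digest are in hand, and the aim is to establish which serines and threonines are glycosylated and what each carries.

Start from biosynthesis. C1GALT1 adds galactose to Tn, making core 1. COSMC is only its chaperone, so the synthase gene survives, and some enzyme might still fold. Any resulting core 1 could escape PNA yet register by MS.

Tn adds 203.0794 Da and galactose adds 162.0528 Da, totaling 365.1322 Da, which a Tn-only search cannot match. Therefore, allow both HexNAc and Hex1HexNAc1 as variable Ser/Thr modifications. Eliminating core 1 requires knocking out C1GALT1 itself.

The folding explanation is untested and labs' results differ, so check your spectra for that galactose increment and m/z 366.140.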